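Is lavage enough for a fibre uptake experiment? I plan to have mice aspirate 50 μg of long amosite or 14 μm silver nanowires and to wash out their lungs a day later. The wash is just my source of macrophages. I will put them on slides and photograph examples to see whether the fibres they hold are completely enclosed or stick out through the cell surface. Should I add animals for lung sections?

No, lavage suits what you are asking. Sections become important with these materials when someone uses the granulocyte yield to decide which fibre harms the lung more. A day after 50 μg, long amosite can yield fewer granulocytes than 14 μm silver nanowires even though its lesions are worse. Thickened interstitium and infiltrates around airways and vessels do not show up in a wash, so that sort of ranking needs checking against unwashed tissue.

Your wash simply supplies macrophages to look at. Each observation concerns one cell and the fibre it holds, and nothing you conclude rests on how many cells come back. A macrophage with a fibre protruding from it shows incomplete engulfment whether the slide is crowded or sparse.

Collect the fluid in ice-cold sterile saline, keep it cold and prepare the slides gently. Focus through each cell so that you can distinguish an enclosed fibre from one lying on top, and describe your pictures as showing lavaged macrophages. Go ahead with the animals you have planned.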